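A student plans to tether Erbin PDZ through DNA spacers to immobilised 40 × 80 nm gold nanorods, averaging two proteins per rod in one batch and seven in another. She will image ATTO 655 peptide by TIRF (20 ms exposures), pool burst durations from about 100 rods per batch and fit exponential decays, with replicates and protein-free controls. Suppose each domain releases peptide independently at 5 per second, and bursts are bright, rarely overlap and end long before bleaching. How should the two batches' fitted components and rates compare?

Both batches should give a single exponential with a rate of about 5 per second, corresponding to a mean burst of 200 ms, or ten frames. A burst lasts as long as one peptide stays on one domain, so having seven proteins instead of two should make bursts roughly 3.5 times as frequent at the same peptide concentration without lengthening them.

Pooling about 100 different rods could create extra components if the rods had different characteristic burst durations, because a mixture of unequal exponentials is multiexponential. These rods will certainly vary in protein number and fluorescence enhancement, but those differences affect how many bursts appear and how bright they are. Every domain releases at the same rate, and the bursts are bright enough to follow, rarely merge and end before bleaching, so the variation has no appreciable route into the measured durations. Adding exponentials with the same rate simply gives that exponential again.

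The two batches should therefore each fit one component at about 5 per second, agreeing within fitting error.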